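Dear student,

Opposite changes recorded as one total tend to erase each other. Immunologists see this when depleting dendritic cells from inflamed lungs. The conventional subsets decline, an inflammatory subset expands, and the combined count scarcely moves. Only counting the subsets separately shows that the depletion worked. How much a total moves depends on everything inside it.

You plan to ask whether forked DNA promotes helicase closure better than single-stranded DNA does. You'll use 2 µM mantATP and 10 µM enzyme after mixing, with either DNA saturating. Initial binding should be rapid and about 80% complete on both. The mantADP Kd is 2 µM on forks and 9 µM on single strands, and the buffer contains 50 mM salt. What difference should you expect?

Your fluorescence is a combined count too. Closure may supply the expanding bright population, while escaping diphosphate supplies the decline. Forks retain about 83% of the product and single strands 53%. If bound product had 1.5 times the initial enhancement, and cleavage and release were fast, identical closure would give a clear slow rise on forks and almost none on single strands. You might wrongly announce fork-dependent closure.

You can't gate these signals apart, so suppress the decline. Find an analog whose diphosphate Kd is well below 10 µM on both DNAs, and whose triphosphate binds quickly and is cleaved. Then measure cleavage by quench-flow. If it keeps pace with the slow phase, use ATPγS with the same fluorophore to test the order. Persistence of that phase, with hydrolysis verified as negligible, would argue that closure comes first.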